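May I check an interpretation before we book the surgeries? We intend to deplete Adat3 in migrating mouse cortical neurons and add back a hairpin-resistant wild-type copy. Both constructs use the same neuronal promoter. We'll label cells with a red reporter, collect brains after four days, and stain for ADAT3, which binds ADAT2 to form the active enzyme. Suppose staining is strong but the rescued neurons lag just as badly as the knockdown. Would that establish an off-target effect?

One would normally ask whether the replacement switches on in the right cells at the right time, but your shared promoter covers that. What concerns me is that abundance of one subunit is standing in for abundance of the whole enzyme. A protein that lacks its obligatory companion can accumulate in an inactive or aggregated state, and an antibody may detect it all the same. Your added ADAT3 would probably exceed what the resident ADAT2 can stabilise, though this hasn't been demonstrated inside neurons. Bright staining with poor migration is thus compatible with an entirely specific hairpin, which you might needlessly abandon.

Restoring ADAT3 by itself is insufficient in this system, even with Adat2 untargeted, so its failure can't establish an off-target effect. Book animals for resistant ADAT3 together with ADAT2, using that same promoter, and for ADAT2 alone. Judge each against both the knockdown and a non-targeting control. Normal positioning with the combination, and with neither component separately, would support specificity. For further support, check that Adat2 knockdown produces a similar lag.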